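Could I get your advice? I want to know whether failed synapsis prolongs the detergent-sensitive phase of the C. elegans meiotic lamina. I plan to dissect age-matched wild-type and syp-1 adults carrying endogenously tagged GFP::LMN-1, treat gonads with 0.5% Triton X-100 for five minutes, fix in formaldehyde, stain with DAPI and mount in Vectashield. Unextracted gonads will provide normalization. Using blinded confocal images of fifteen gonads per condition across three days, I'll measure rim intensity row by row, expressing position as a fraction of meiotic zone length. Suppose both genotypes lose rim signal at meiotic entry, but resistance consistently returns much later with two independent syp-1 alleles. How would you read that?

Before attributing the pattern to synapsis, I'd ask whether anything else could leave a longer stretch of dim nuclear rims. The mutants might simply contain less lamin there, but normalization to unextracted gonads addresses that. The GFP tag could weaken the lamina, yet both genotypes carry it, and the wild type still loses and regains resistance. Because the signal is GFP fluorescence, antibody access isn't involved.

Uneven detergent penetration is another possibility. However, it would have to shift the recovery boundary consistently by genotype across three days while leaving the onset at meiotic entry intact, which seems unlikely. Extracting before fixation is the right order, since crosslinking would hide differences in solubility. Two independent alleles also make a background mutation a poor explanation.

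The position scale deserves some thought. In syp-1 mutants, the region with clustered chromosomes is extended, so aligning by apparent nuclear stage could conceal the effect. Using a fraction of the whole meiotic zone avoids that and allows for different gonad sizes, while the row counts preserve absolute distance. Position isn't an exact clock, so I wouldn't convert the shift into hours, but modest differences in nuclear movement are unlikely to explain a large one. Extra apoptosis mainly affects scattered late nuclei and shouldn't produce a continuous sensitive stretch.

Biologically, the result fits the way failed synapsis sustains CHK-2 signalling and the early prophase state in which the lamina is loosened. It wouldn't establish that route, or separate asynapsis from the resulting lack of crossover intermediates, but your question doesn't require either.

I would go ahead as planned and read that outcome as good evidence that failed synapsis prolongs the detergent-sensitive phase, measured as progression through the gonad. I'm fairly confident, because the risk of an artefact reproducing the whole pattern seems low.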